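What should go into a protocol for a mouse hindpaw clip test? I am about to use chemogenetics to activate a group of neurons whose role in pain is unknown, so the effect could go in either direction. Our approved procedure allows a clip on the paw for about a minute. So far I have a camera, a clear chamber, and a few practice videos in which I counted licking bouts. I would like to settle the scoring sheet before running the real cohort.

Give paw shaking the same standing as licking, and keep filming after you remove the clip. As the response intensifies, a mouse can spend more time shaking and lick less. A sheet containing only licking bouts could therefore label heightened pain as analgesia.

1. After dosing, film an unstimulated baseline, about 60 seconds with the clip attached, and a fixed recovery period. Start with five minutes, and confirm in pilot animals that controls settle before it ends. Sensitized mice can keep licking for minutes.
2. In all three periods, log when each episode of shaking or paw licking begins and ends. Report seconds and bouts for each. Individual licks are too fast to count reliably.
3. Name three main outcomes in advance: shaking time during the clip, licking during the clip, and licking after removal.
4. If you need one clip score, calculate (shaking seconds + licking seconds) / observed seconds, with overlap counted once. Always display the components, because this unvalidated score can conceal a switch between them.
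5. Read the outcomes together. Extra shaking plus prolonged licking afterward means a heightened response, even when licking during the clip drops. Claim reduced pain only if responding falls, no other pain behavior takes its place, and movement is intact.
6. Check the baseline for shaking or licking caused by activation alone. Record jumps and escape attempts, and run an open-field test, since activation might cause general hypervigilance.
7. Confirm the direction with another sustained stimulus, such as mustard oil, if approved. Unchanged heat latencies or formalin licking would not exclude an effect, and formalin responses may already be at a ceiling.

The evidence for this reversal is narrow, and competition between the behaviors has not been tested directly. Check your own animals by plotting shaking against licking per mouse and inspecting the bout timelines.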